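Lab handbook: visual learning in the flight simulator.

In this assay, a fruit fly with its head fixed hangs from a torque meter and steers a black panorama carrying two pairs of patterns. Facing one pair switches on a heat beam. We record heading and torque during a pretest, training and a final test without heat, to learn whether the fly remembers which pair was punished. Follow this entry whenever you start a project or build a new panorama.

The black background makes pattern elevation critical. Eye level seems the natural choice, but patterns there or lower can yield almost no memory. Flies still discriminate them and avoid the heat, so neither check validates a layout. The mechanism is unknown.

1. Center the patterns above the eye's equator, because this matters most. Start at +20° for color, or an average of +10° for bars differing in height. Try +20° for orientation, although the evidence there is weak.
2. Convert angles using height = R × tan(elevation), since the required height depends on drum radius R. For color, use four alternating bars, 40° wide, 20° high and 90° apart, with edges 0.176R and 0.577R above the eye.
3. Level each head under a scaled eyepiece, with the clamp oriented as in the rig. Frontal retinal elevation is roughly pattern elevation minus upward pitch, so a raised head can undo step 1. Tilting downward cannot fully replace raising the patterns, because lateral images barely move.
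4. Pilot −20° to +30° in 10° steps with separate flies, because the starting angles may not suit every strain, age, sex or rig. Score (safe time − punished time)/total time with the heat off, which separates memory from escape.
5. Compare elevations with a Kruskal-Wallis test and confirm your choice in fresh flies, since the best pilot score may be partly luck.
6. If memory is weak, recheck the geometry, then Fourier-transform the pretest heading histogram. Calculate 2 × A180/(A120 + A72), where each A is the amplitude at that angular period. Values near one suggest no spontaneous pattern preference.
7. Also low-pass filter training torque at 6 Hz and count spikes more than three standard deviations from zero. Calculate (punished spike rate − safe spike rate)/overall rate, which on black tends to peak where memory does.

Do not reuse these angles on white, where flies fixate lower patterns best.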